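How much can a switched-off system do? Put a high-copy plasmid designed for T7 polymerase into bacteria without that enzyme, and it can still yield a regulatory protein above natural levels. The bacterium's own polymerase may be responsible.

Or give cells an excess of an adrenaline receptor mutated to disconnect it from signalling. They still respond strongly, probably because the cell amplifies the output of a few working molecules. In each case, abundance or sensitivity seems to make a remnant count.

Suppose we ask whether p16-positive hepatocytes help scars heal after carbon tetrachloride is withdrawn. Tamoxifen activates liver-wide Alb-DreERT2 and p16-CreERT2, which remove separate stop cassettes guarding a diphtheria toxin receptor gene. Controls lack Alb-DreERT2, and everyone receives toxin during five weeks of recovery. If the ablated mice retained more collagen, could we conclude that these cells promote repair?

The inference treats a singly blocked gene as silent, although leftovers can be magnified. Both magnifiers are here: hepatocytes are plentiful, like the plasmid, and toxin needs few receptors, like the calcium-raising adrenaline response. Leak could therefore inflict fresh injury only in mice carrying Dre, which would pass for failed healing.

The conclusion would be premature. During ongoing injury, the broad driver and receptor allele can suffice for toxin-induced fibrosis, and recovery might be no different. Compare instead with Alb-DreERT2 receptor carriers lacking p16-CreERT2, given identical injury, tamoxifen and toxin. If the targeted cells aid repair, ablated mice should retain more collagen than these animals too.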